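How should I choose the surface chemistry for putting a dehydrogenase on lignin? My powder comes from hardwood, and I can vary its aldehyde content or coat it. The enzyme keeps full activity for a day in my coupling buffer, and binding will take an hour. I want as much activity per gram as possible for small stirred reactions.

Decay during coupling is the usual fear, but an hour is well within your enzyme's stable period.

Think instead about the surface between the linkers. Supposedly idle solids can hold dissolved molecules through masses of weak contacts. Microscopists who embed cells in agarose before staining get extra background, possibly because the gel retains dye. Your lignin will similarly collect enzyme on its own, so excellent binding could conceal a poor catalyst.

Resist using few aldehydes for gentleness. On lignin that can slash activity, probably because the uncovered hydrophobic backbone is more harmful than the extra bonds. Start around 1.5 mmol/g, with 5 mg of protein per gram, and assay the washed powder. Check adsorption on a portion quenched beforehand with borohydride. If that binds strongly and your catalyst is weak, try a hydrophilic polyethyleneimine coating. Even then, hope for only around a tenth of the free enzyme's specific activity, and be ready to change carrier, since some dehydrogenases keep almost none.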